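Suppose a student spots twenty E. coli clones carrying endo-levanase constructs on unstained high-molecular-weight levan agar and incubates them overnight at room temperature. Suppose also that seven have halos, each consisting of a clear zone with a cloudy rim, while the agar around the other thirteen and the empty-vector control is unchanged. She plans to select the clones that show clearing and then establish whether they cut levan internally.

**Question 1. When can selecting by clearing lose an active clone?**

It can do so when a clone makes a halo that is turbid throughout. This is known for BL21(DE3) expressing BT1760 without its signal peptide on levan of roughly 5 MDa, where a wide cloudy halo can contain fructo-oligosaccharides. Someone looking only for transparent agar would reject that clone despite its activity.

**Question 2. Would counting cloudy zones change this student's selection?**

No, it would not. Every halo on her plates contains a clear zone. Selecting for clearing gives seven clones, and selecting for either appearance gives the same seven. The cloudy rims belong to clones that she is already keeping, and the other thirteen have no zone to score. Her rule is adequate for these plates.

**Question 3. How should she finish the work?**

She should record the seven as candidates and identify their products by thin-layer chromatography, since clearing does not reveal where an enzyme cuts.

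She first takes small plugs from each clear zone, its border, distant agar and the empty-vector spot, and melts them at 100°C. She applies 0.5 µL of each to a silica plate, with levan, fructose, sucrose, 1-kestose and nystose as standards. Working in a fume hood, she develops the plate twice in chloroform, methanol and water at 90:65:15 by volume. She then dips it in water-saturated butanol containing 3% urea and 1 M phosphoric acid and heats it for 10 minutes at 120°C.

Intact levan does not leave the origin. A ladder of oligosaccharides that is missing from the distant and control samples indicates internal cleavage. Fructose by itself points towards cleavage from the chain ends, although lengthy endo-digestion releases fructose too.

She should go ahead with the seven clones chosen by clearing, exactly as she planned.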